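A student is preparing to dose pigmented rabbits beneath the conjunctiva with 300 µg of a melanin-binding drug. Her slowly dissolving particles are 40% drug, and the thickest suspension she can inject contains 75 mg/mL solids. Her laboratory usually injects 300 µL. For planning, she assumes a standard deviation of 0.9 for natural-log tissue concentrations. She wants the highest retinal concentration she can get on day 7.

Question 1. What volume should she start with, and how should she give it?

She should use the smallest she can inject reproducibly. The lower bound is dose/(drug fraction × maximum solids concentration), or 300/(0.40 × 75) = 10 µL. The customary bleb offers more scleral area, yet it can deliver severalfold less drug to the retina, possibly because it also meets more conjunctival blood vessels and lymphatics or refluxes more. She should assay the needle's output to catch settling and dead-space losses, inject posteriorly and record any backflow. Anterior placement would suit a corneal target.

Question 2. How can she test that choice fairly?

She should compare 10 with 300 µL, holding drug and excipient masses constant and adding only saline. A provisional expectation is 3- to 20-fold higher levels from the smaller injection. For 80% power at two-sided 5% significance, each group needs about 1 + 16(s/ln R)² animals, with s the log-scale standard deviation and R the fold difference. Taking s = 0.9 and a cautious R = 3 gives twelve, though a pilot should confirm s.

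Her quantification limit must suit the dilute group, and rodent data may overstate levels in these larger eyes. She should measure active metabolites too. The retina must be dissected away from the choroid and pigment epithelium, which can have ten times its concentration.

Question 3. Would a win for 10 µL prove that large blebs clear faster?

It would not. She needs early and late samples, including drug remaining at the injection site. A deficit present from the outset points to reflux or underdosing, whereas a faster fall points to clearance. Neither explanation is established, and the volume effect itself rests on little evidence. Two volumes cannot define an optimum or a scaling law, and she should not extrapolate to solutions, early peaks, polymer-controlled release or other routes.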